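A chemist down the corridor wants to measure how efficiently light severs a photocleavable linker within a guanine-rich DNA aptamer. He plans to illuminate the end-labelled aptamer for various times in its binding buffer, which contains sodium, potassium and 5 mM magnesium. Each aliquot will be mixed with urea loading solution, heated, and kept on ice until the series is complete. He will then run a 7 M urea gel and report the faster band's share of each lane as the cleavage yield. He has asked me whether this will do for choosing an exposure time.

I would change the sample handling first. Some guanine-rich DNAs fold when they cool in a loading sample that contains salt. This takes only minutes, and the intact strands then stay folded in 7 M urea and run as if they had been shortened. Such strands can pass for product well enough to take over a DNAzyme selection. My own view is that they form quadruplexes. Not every guanine-rich sequence behaves this way, and his may not, but his buffer and the wait on ice provide the conditions. If it does, he could overestimate the yield and choose too short an exposure.

He should prepare the series as follows.

1. Add EDTA in excess of the magnesium to each aliquot.
2. Precipitate with ethanol, using a carrier to help recover short fragments, and wash the pellet with 70% ethanol.
3. Dissolve the DNA in 7 M urea loading buffer with no added salt.
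4. Get the gel completely ready, heat the samples at 90 °C for five minutes, and load them immediately. Heating earlier in the day gives no lasting protection.

To find out whether his aptamer is affected, he should split one partly illuminated sample and run his original preparation beside the revised one, with size markers. If the faster band fades and the full-length band gains, folding is the reading to favour. An aliquot kept in the dark and prepared both ways is a useful addition, as it should contain almost no cut material.

He also needs to show that the aptamer really ends up in two pieces. A version with a different label on each side of the linker should give two separate bands of the expected sizes after illumination, whereas an intact folded strand carries both labels in one band.

My recommendation is to confirm both fragments, then choose the exposure time from the desalted, immediately loaded series.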